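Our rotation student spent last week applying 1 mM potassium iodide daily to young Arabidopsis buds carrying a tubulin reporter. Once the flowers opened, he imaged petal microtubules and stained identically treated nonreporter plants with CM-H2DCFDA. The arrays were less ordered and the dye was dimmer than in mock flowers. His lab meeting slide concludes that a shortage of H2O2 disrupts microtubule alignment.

That conclusion assigns one cause to a treatment that probably changed two things. Days of iodide can leave mature petals with more superoxide signal even as the H2O2 signal falls. The disorder might follow from either shift or their combination.

He should rerun the nonreporter plants with mock, iodide and 5 mM n-propyl gallate groups, sharing stage 14 sibling petals between his existing stain and dihydroethidium (DHE). The DHE incubation is 30 minutes at 40 µM in 50 mM phosphate buffer, pH 7.4, followed by imaging at 514 nm with a 520–600 nm window. Iodide petals are likely to glow most, so they should determine the gain used for all groups.

For each dye, he should subtract background and express mid-blade adaxial intensity relative to mock. DHE should increase with iodide and decrease with propyl gallate. Experience elsewhere is inconsistent, which makes his own measurement necessary. If the increase holds, the slide should describe an altered balance of reactive oxygen species and leave open which one affects the microtubules.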